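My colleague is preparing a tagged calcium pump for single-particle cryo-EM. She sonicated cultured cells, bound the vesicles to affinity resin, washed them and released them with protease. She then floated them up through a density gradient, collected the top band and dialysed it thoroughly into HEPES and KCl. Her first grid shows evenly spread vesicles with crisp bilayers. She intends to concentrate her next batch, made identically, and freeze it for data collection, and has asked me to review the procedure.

Her procedure is sound, and she should go ahead.

Cell-derived vesicles can image poorly when they go straight from affinity resin to a concentrator and onto grids. Residual proteins, protease and small fragments probably raise the background, and the filter retains whatever exceeds its cutoff. Such an eluate should be passed over a size-exclusion column so that the vesicles can be collected in the void.

Here, however, the vesicles were floated after protease release. They rose through the gradient while free proteins stayed in the dense layer below, and dialysis then removed the gradient medium. She has already separated her vesicles from the soluble background, and her screening grid shows the contrast and distribution she needs. A column would cost time and material with little left to remove.

She can finish in the usual way.

1. Concentrate the dialysed vesicles at 4 °C to about 30 µl in a 0.5 ml, 100 kDa filter. Keep them on ice and make grids immediately.
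2. Glow-discharge R1.2/1.3 holey carbon grids at 15 mA for 30 seconds, including some with ultrathin continuous carbon.
3. Set the plunger to 4 °C and 100% humidity, apply 2.5 µl, and wait 5 seconds.
4. Blot for 2–5 seconds, varying the time between grids, and plunge into liquid ethane.
5. Screen the grids and choose the support and blot time that give plenty of intact vesicles in thin ice.
6. Record a short dataset and inspect the two-dimensional class averages for pump density before committing to the full session.

These settings are starting values, so she should favour whatever worked for her first grid. She should also keep the dialysis just as thorough, because leftover gradient medium would itself reduce contrast.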